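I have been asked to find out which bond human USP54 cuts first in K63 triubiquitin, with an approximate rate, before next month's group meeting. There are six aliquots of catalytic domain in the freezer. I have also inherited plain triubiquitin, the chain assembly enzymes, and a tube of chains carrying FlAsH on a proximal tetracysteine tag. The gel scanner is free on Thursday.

The tempting start is to titrate enzyme against the inherited fluorescent chains. But FlAsH impairs USP54, so I would be compensating for the dye with extra enzyme and reporting a low rate from a convincing gel. I have no correction factor, and desalting might not help because bound dye could be responsible.

Thursday will therefore go to plain chains, which give a rough rate but cannot identify the bond. Meanwhile, I will assemble new triubiquitin from K63 diubiquitin and an acceptor whose last glycine is replaced by a tail with one cysteine. That gets 1.1 equivalents of TAMRA–maleimide for an hour at room temperature in PBS with 1 mM TCEP, followed by 5 mM DTT, dialysis and size exclusion.

Before tuning the enzyme concentration, I need Coomassie gels showing that labeled and plain chains disappear equally fast, starting at 3 µM substrate and 300 nM USP54. Early fluorescent monoubiquitin will then mean proximal cleavage, and early fluorescent diubiquitin will mean distal cleavage. Fitting the surviving trimer fraction to exp(−k_obs·t) gives my apparent rate.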